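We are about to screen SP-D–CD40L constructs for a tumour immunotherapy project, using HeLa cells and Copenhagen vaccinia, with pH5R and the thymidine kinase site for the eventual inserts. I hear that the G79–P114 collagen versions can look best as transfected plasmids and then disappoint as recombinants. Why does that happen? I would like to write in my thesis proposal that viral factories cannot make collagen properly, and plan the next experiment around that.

That sentence would turn a possibility into a mechanism. What you can state firmly is that the 12-repeat viruses yield less protein, and so give much less active medium than a collagen-free linker virus. The cause of the low yield is open.

Genomic expression may confine production to factories that handle collagen poorly. Alternatively, these recombinants may grow or spread less well, which would matter at a multiplicity of 0.1 but be hidden in a screen using one shared virus at 1. Seeding, medium volume and lipofection also differ between the formats.

Make the collagen-free linker recombinant together with your screen winner. Test both at multiplicities of 0.1 and 1 on identically seeded cells, with a matched plasmid screen alongside. At 48 hours, measure activity, secreted protein by immunoblot, and virus yield. If protein is down at both doses while virus yields match, that suggests poor production, though it doesn't locate the fault in factories. If the order flips only at 0.1, or virus yield is down, look to dose or spread.

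Propose that experiment, and advance the recombinant whose medium is more active.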